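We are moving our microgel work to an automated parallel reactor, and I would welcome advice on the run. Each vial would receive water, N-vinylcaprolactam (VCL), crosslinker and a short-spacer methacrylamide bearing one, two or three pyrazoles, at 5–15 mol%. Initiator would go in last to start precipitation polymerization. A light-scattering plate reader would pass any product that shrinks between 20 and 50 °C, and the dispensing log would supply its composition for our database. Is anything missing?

Add a composition measurement. Each vial is an aqueous VCL batch, where these methacrylamides exceed their feed, increasingly so with loading and pyrazole number. Expect up to roughly double, or pure comonomer in the worst 15 mol% cases. Your reader will reject VCL-free spheres but pass partly enriched ones.

Dialyze and dry each monomer's highest-feed product. Run proton NMR on m grams in CDCl₃ with s moles of benzyl benzoate. From isolated integrals I and proton counts H, comonomer moles are n = s(I/H)/(I_benzoate/H_benzoate). Disregarding crosslinker, VCL moles are v = (m − nM)/139.2, where M is comonomer molar mass. Compare n/(n + v) with the log.

Where it is high, substitute BPMA-L, a long-spacer bis(pyrazolyl) methacrylate that matches feeds of 5–15 mol%. For indispensable methacrylamides, program addition 3 minutes after initiation, which gives larger particles, or lower the feed toward 5 mol%. Both leave some excess, so remeasure and store the measured values.

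The scientist asks, "Why does the VCL get left out, and would the reason change your plan?"

The expert replies, "Pyrazoles near the backbone might make chains too hydrophobic for VCL to join, or methacrylamides might just copolymerize poorly with it. The plan holds either way, though lengthening only the spacer would be a gamble. BPMA-L is known to follow its feed, so order that as your replacement."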